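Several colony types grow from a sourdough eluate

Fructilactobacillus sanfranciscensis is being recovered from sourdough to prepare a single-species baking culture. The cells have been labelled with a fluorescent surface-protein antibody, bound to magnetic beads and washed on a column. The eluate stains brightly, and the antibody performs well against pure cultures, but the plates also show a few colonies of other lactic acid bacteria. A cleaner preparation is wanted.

Unlabelled bacteria can ride through a separation attached to labelled ones, so extra rinsing is unlikely to help. Repeat the preparation, thoroughly washing out serum after antibody and bead binding because it inhibits trypsin. Before the column, hold the cells in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. This can break the attachments while staining and magnetic retention survive. Some antigens may be more sensitive, so run an undigested portion alongside and shorten the treatment if you lose target. Recheck the eluate by culture and sequencing.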